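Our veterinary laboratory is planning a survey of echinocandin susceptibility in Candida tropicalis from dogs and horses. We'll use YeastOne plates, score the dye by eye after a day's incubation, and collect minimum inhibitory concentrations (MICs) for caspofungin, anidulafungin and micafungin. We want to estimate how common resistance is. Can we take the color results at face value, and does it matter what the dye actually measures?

Watch for caspofungin rows that are entirely pink. In clade I Candida auris, about a third of FKS1 wild types give this falsely resistant pattern, and real mutants give it too. Treat it as something to check for in C. tropicalis, where the remedy isn't established.

The dye measures metabolism, and the affected wells turn pink despite visibly reduced growth. Why they do is unsettled. Paradoxical growth is one possibility, while trailing or tolerance could also leave enough active cells. The cause doesn't change what you should do.

For an all-pink caspofungin row, also record the lowest concentration that cuts growth by about 50% relative to the drug-free well, marking it as off-label. Always read anidulafungin and micafungin by color. In C. auris, either MIC above 0.25 mg/L flags a possible mutant, but use your own species' criteria.

Two blinded readers scoring sequenced wild types and mutants can show whether this works for you, though not why the wells are pink. Until then, get all-pink isolates confirmed before counting them as resistant.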